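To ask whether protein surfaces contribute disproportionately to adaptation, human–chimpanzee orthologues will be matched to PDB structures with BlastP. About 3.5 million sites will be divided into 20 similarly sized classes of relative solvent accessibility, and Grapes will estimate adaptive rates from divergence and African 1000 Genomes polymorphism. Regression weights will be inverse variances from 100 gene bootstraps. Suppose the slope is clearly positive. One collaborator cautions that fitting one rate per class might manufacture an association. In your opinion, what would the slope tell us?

The quantity Grapes reports is nonsynonymous divergence in excess of that predicted from polymorphism, scaled to neutral divergence. Surface residues accumulate more substitutions partly because they are less constrained, but relaxed constraint also raises their polymorphism and is subtracted. If adaptation were unrelated to exposure, total divergence would still rise across the classes, while the adaptive estimates should scatter around a roughly flat line.

Fitting one rate per class would not tilt that line. The classes are defined by structure, independently of the estimated rates, and pooling is necessary because most individual sites carry neither a substitution nor a polymorphism. Each class contains about 175,000 sites, so any small-sample bias should be modest and would have to vary steadily with exposure to produce a clear slope. Averaging does hide variation among sites, which can make the correlation coefficient look impressive, but it does not create a trend in the means. Inverse-variance weighting mainly reduces the influence of noisy classes.

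Demography could make the subtraction err differently across classes. Long-term expansion could inflate apparent adaptation most at weakly constrained sites, but human effective population size is smaller than that of the human–chimpanzee ancestor. Present polymorphism therefore tends to overpredict nonadaptive divergence, especially at exposed sites, which would flatten a positive slope.

A clearly positive slope would thus be good evidence that, among proteins with matched structures, exposed residues undergo more adaptive substitution relative to their mutation rate than buried ones. The collaborator's caution applies to reading R² as the share of site-level variation explained, and it does not undermine the slope. Surfaces contribute disproportionately on average, although the slope alone does not say whether that reflects binding interactions, lower structural costs of change or the kinds of protein that have more surface.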